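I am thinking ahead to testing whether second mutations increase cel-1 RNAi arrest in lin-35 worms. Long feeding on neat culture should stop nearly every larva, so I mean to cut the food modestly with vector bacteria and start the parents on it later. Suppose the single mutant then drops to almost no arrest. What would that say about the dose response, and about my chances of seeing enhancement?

It would say little about the dose response, and my chances could still be good.

My instinct would be to reject the condition and hunt for 50% arrest. But with the working cel-1 protocol, lin-35 sits at about 5% while roughly half of lin-35; hpl-2 or lin-35 lin-61 larvae arrest, clearly above either single. I cannot judge an enhancement assay from the single mutant alone.

I would also be tempted to infer a sharp threshold, yet I would have changed two things. Dilution probably contributes, but the curve could be shallow, with the later, shorter exposure responsible for much of the fall.

So I'll copy the working protocol before improvising:

1. I'll bring cel-1 and vector cultures to the same OD600, mix them 2:1 by volume, and seed.
2. I'll raise worms on OP50 at 20°C and put first-day gravid adults on the mixture for 24 hours.
3. I'll give them 4 hours to lay on fresh plates of that food, then pick them off.
4. I'll leave the progeny at 20°C and score L2 arrest when their vector-only counterparts reach adulthood.

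To see what sets the baseline, I'll run lin-35 on 100%, 67% and 25% cel-1 and vector, all with that timing. If arrest is nearly complete at 100% and slight at 67%, the curve is steep and any tuning belongs in small steps between them. If both are high, I need wider dilution or less exposure. If even 100% is low, I'll feed the same food from L1. Near-complete arrest there points to the schedule, and failure on both schedules means checking the clone and plates.

I would want a mid-range baseline if I were also looking for reduced sensitivity. Since I only want enhancers, I'll keep the low one and put the doubles and both singles into the first run.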